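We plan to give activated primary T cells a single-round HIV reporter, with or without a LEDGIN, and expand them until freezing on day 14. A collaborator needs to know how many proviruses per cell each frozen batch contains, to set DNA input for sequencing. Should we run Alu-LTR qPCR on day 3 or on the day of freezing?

Best answer: Two weeks of growth can reshape a population if some members carry a disadvantage. In these cultures, cells expressing the reporter appear to be outgrown, while proviruses silenced by the drug persist. That can hide or reverse inhibition when a late count is used to infer how much integration originally occurred.

Your collaborator, though, needs the contents of the vial. Any loss of expressing cells is part of that quantity, and a day 3 value could overstate what remains, especially without drug.

Measure on day 14. Set aside an aliquot of each batch as you freeze it, run Alu-LTR qPCR, and normalize to a single-copy gene. Label the result as proviruses per cell at freezing, and calculate the DNA input from it.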